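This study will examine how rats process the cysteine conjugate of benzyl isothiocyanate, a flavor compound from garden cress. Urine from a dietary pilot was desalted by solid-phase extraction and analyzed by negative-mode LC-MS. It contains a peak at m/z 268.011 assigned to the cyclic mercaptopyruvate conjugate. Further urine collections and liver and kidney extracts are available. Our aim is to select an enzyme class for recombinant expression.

The primary analysis will use fresh urine before any cleanup, alongside urine from a precursor-free diet. We will search at m/z 267.027, 0.984 Da below the known hydroxy product, for a 4-amino analogue expected to elute earlier on reversed phase. Such an analogue retains cysteine's nitrogen and can lose it spontaneously during purification. The pilot peak alone therefore does not demonstrate transamination.

To detect conversion, we will reanalyze after each processing stage and repeatedly inject any isolated amino fraction, watching for its decline as the hydroxy peak rises.

For isolation, we will freeze-dry samples, extract with pure water, wash with dichloromethane to remove any co-eluting nitrile, run preparative HPLC directly, and freeze-dry again. This procedure, adapted from feces, should limit conversion but will not stop it. We will not assume that acid causes the change.

To follow the nitrogen, we will feed conjugate synthesized from [¹³C₃,¹⁵N]cysteine. The amino form should gain four daltons and the hydroxy form three, placing both at nominal m/z 271, where retention time will distinguish them. We will also check for co-eluting cysteine conjugate, which shares nominal m/z 269, or 273 after labeling, with the amino form's ³⁴S isotopologue.

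Retention of ¹⁵N will give priority to enzymes that oxidize amino groups, including L-amino acid oxidases. Before cloning, we will track both products over time in tissue extracts while varying oxygen and keto acid supply. We will select aminotransferases if turnover needs a keto acid and neither fresh urine nor brief incubations contain the amino form.

If the analogue is confirmed, our scheme will place it between the cysteine conjugate and the hydroxy form, labeling oxidation as proposed and the last step as spontaneous, possibly during workup. We will note that hydroxy measurements may include converted precursor and do not give the share formed in vivo.

The amino route rests on sulforaphane in a single beetle species, with no enzyme identified and neither the analogue's abundance nor its conversion rate measured. Rats may use transamination, as proposed for mammals, or both routes.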